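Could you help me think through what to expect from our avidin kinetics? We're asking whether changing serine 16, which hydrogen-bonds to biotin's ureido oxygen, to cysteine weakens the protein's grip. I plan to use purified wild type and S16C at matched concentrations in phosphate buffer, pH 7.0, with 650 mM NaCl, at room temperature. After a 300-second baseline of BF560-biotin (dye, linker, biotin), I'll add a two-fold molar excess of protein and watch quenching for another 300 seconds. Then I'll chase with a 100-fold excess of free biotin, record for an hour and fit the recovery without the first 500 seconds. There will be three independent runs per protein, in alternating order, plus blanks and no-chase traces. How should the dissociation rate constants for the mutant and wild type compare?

Avidin quenches BF560-biotin when it binds. During the chase, free biotin fills the spare pockets and takes each newly vacated one, so released probe rarely rebinds and fluorescence recovers at a rate set by dissociation. That rate depends strongly on the hydrogen bonds around the ureido oxygen. Cysteine's thiol is bulkier and a much poorer hydrogen-bond donor than serine's hydroxyl, so the substitution should lower the barrier to release.

The dye is large, and I would expect it to shift the absolute rates from those of unlabelled biotin. However, it hangs from a linker at the carboxyl end, outside the pocket, while residue 16 contacts the opposite, deeply buried end. Both proteins present the same entrance to the same probe, so the dye's effect should be largely shared. It could alter the exact ratio somewhat, but it is very unlikely to erase or reverse the difference.

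S16C should therefore have a clearly larger dissociation rate constant than wild type, seen as faster fluorescence recovery. Several-fold to orders of magnitude is plausible as a rough range, though the size has to come from your measurement. Wild type will probably release only a small fraction of its probe within the hour, so fit it against the no-chase trace with the endpoint fixed at the free-probe fluorescence, and expect its constant to be the less precise one. Faster release from S16C would mean that the substitution weakens avidin's grip.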